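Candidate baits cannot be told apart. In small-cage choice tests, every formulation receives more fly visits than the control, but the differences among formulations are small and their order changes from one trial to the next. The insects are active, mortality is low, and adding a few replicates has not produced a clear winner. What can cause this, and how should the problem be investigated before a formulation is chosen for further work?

Most likely the assay is saturated: in a small cage, odours mix and hungry flies accept any adequate bait. A water control can also make every formulation look good, because fruit flies, and possibly others, may visit even plain agar far more than water. Check these in order:

- If your control is a water drop, pair each bait with a same-sized drop of plain agar (try 1 to 2%), and separately pair agar with water. If agar beats water but no bait beats agar, you haven't shown that the ingredients attract, though they may still stimulate feeding.
- Test the assay's sensitivity with one bait against its tenfold dilution. If they tie, use larger ventilated cages, shorter starvation or weaker baits.
- Measure position bias by putting identical bait at every station. If counts are consistently uneven, even out the lighting and rotate positions.
- Measure dye intake or trap captures, since visit counts include returning flies and followers.

Then compare formulations over several days with flies of matched age and sex, treating cages as replicates and days as blocks. If a demonstrably sensitive assay still finds no useful difference, choose on cost, stability and persistence, and take the best two into a greenhouse trial.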